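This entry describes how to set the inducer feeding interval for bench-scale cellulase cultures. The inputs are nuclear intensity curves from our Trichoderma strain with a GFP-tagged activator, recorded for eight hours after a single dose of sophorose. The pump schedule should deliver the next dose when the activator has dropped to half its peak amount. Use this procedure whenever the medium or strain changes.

1. Validate the curve before programming the pump. GFP can outlive the activator and apparently remain inside nuclei, leaving the cytoplasm dark. Waiting for brightness to halve could therefore delay feeding until long after the activator has dropped.
2. Repeat one dose, freezing biomass whenever you image, so that both measurements describe the same moment.
3. Extract cold with protease inhibitors and blot about 20 µg per lane with anti-GFP. Keep the range from full-length fusion to 27 kDa, where free GFP runs. Add untagged, lightly loaded GFP-only and stable-fusion controls to identify bands and extraction damage.
4. Calculate the intact fraction as full-length signal divided by all GFP-specific signal, using unsaturated bands. If it remains high, schedule from fluorescence.
5. If it falls, set the interval to the time from dosing until the loading-normalized full-length band declines to half its peak. Use nuclear fractions if the criterion is specifically nuclear. No established factor converts brightness into this value.
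6. Compare cellulase transcripts across the interval, since abundance alone does not establish activity.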